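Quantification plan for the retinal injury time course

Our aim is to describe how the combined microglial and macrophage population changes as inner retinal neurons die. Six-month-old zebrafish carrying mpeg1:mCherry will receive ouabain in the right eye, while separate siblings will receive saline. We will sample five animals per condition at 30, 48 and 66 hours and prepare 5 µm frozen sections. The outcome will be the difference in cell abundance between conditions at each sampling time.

Cells will be included on the basis of L-plastin immunostaining, irrespective of mCherry. Many apparent macrophages show no reporter signal at this stage of injury, whereas control leukocytes almost all do. Requiring it would remove cells selectively from the ouabain group and shrink the difference.

An observer will count intact DAPI-stained nuclei within L-plastin-positive cytoplasm in the inner retina, omitting engulfed pyknotic nuclei. Three non-adjacent sections will be averaged per animal. Abundance will equal 100 × count / length in µm, taken along the outer nuclear layer's base.

At all three times, neighbouring sections will undergo Mpx staining and H&E. We will label the outcome as microglia plus macrophages provided that neutrophils are rare and irregular, vacuolated cells with ingested material predominate. Failing that, we will present it as total leukocytes. This identification remains approximate because it includes no lineage or lymphocyte markers.

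Since the size of the reporter deficit is not established, each group's value of 1 − (double-positive cells / L-plastin-positive cells) will be a secondary outcome.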